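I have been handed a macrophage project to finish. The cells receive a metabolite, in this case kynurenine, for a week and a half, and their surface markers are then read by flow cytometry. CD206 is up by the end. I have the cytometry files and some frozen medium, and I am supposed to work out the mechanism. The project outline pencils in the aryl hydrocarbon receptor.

Ten days leaves plenty of time for metabolism, so I could be crediting kynurenine with a product's work. My leading suspect is macrophage-made quinolinate, thought to raise CD206 through NMDA receptors, Foxo1 loss and PPARγ. Receptor experiments can wait. First I need normal and kynureninase-knockout cells, each given vehicle, kynurenine or matched quinolinate, plus mass spectrometry showing that the knockout lowers quinolinate. If I am right, knockouts will ignore kynurenine yet respond to quinolinate. If they respond to both, I will revisit direct signaling and other branches. Either way, the receptor still needs testing.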